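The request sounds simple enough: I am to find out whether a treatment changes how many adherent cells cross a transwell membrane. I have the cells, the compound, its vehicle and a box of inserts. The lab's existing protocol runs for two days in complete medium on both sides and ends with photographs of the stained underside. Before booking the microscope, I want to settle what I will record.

What I need is everyone who got through, and the photographs show only cells still holding on. Under these conditions, cells can emerge and then sink into the well. A compound that loosens their grip could appear inactive, or even inhibitory, while crossing actually rises.

So the bottom plate is a sample too. With serum matched between groups, I will lift the inserts gently and count the undersides, then spin down the lower medium for live floaters. The floors get 70% ethanol, two soft PBS rinses and about eight random fields at 100×. Multiplying each field mean by its own surface area over the field area puts everything in whole-well numbers.

I will record attached cells as U and settled plus floating cells as D, then compare U, D and U + D. If D is negligible throughout, the old protocol stands. If D differs, I will check viability and repeat under nonlethal mitomycin C arrest, since growth and death could contribute. Speed would need a separate motility assay.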